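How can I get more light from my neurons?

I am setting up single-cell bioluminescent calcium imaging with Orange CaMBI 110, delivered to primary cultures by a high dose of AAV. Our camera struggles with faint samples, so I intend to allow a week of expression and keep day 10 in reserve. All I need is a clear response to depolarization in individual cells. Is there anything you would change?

Best answer: Move the session to day 4 after transduction. When this sensor is overexpressed it forms puncta, which can be widespread by day 5. Those cells still fluoresce, so expression looks fine, but they give little bioluminescence and show no response to stimulation. Both of your dates risk catching the culture in that state. For a reserve, transduce another batch a few days later.

The exact day is not firmly established, and lower doses may push it back. Check yours by examining fluorescence at high magnification every day from day 3 and noting the fraction with puncta. Go ahead when cells are evenly filled and a sister dish gives luminescence that climbs with about 30 mM potassium.

To help your camera, remove the emission filter, use a high-aperture 40× lens, bin 2×2 and expose for 2 seconds in 100 µM furimazine. Waiting another day makes sense only for faint, evenly filled cells. If they are speckled, start again and image sooner or reduce the virus. Even on day 4, drop speckled cells before seeing their traces, and state what fraction you dropped.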